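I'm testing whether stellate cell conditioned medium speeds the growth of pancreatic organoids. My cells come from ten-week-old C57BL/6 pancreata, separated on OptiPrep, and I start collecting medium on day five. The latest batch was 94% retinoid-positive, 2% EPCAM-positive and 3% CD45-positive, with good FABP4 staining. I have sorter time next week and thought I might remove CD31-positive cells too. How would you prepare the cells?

Stain a spare day-five well for GPM6A and SCA1 together, and divide each positive count by the number of nuclei. This separates mesothelial cells (GPM6A) from stellate-type fibroblasts (SCA1). Mesothelium covers the pancreas and can land in the same gradient band, and a batch with your numbers could still contain about one such cell in three. Data on that proportion are sparse, which is why your own count matters. Their secretions would end up in your medium, and removing CD31-positive cells would leave them behind.

Back up the stain with qPCR for the mesothelial transcripts Msln and Upk1b and the fibroblast transcripts Dpt and Ly6a.

If you find much mesothelium, use your booking to select positively for SCA1 among retinoid-positive, F4/80-negative cells. Exclude CD31 and CD45 as well, since endothelium and some leukocytes carry SCA1.

Afterwards, stain and run qPCR again. Look for a steep drop in Msln and Upk1b with Dpt maintained. There is no validated threshold, but start with 90% or more SCA1-positive and below 5% GPM6A-positive. Finally, check Acta2 against an unsorted culture, because sorting may activate the cells.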